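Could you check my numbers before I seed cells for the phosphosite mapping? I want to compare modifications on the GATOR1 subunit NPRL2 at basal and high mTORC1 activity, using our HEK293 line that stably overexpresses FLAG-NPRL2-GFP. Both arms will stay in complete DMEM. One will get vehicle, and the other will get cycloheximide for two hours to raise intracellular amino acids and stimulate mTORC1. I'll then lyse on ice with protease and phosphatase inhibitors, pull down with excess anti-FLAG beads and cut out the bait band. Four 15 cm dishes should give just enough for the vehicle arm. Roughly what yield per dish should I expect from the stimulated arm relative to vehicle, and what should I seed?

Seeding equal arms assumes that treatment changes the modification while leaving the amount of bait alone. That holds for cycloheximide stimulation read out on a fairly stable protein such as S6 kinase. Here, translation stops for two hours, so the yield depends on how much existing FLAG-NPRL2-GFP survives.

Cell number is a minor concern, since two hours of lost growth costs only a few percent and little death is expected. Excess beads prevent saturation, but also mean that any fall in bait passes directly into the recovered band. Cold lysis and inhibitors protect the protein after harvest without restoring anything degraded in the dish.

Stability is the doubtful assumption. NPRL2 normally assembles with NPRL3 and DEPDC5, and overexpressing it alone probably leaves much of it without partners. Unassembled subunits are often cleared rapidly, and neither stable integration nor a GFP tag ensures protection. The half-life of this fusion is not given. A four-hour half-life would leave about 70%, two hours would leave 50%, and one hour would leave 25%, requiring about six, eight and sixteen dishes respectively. Your stated reason for using cycloheximide is simply to raise intracellular amino acids. Is that worth a loss with no known floor? Any protected, assembled pool is limited by the endogenous partners and could be a tiny share of the bait. If the rest halves every half hour, only a sixteenth survives, and the survivors may differ in modification regardless of mTORC1.

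Reasoning gets as far as that danger but cannot supply the rate. Experimental evidence, still sparse, indicates that this kind of NPRL2 fusion turns over in well under an hour, as a short chase and FLAG blot would reveal. Extra dishes are therefore a poor remedy, and changing the stimulus is more practical.

Expect a small fraction of the vehicle yield, possibly close to nothing, and do not seed for cycloheximide. Withdraw amino acids from both arms for 50 minutes and restore them to one for 10, noting that the reference becomes low mTORC1 activity. Allow roughly six dishes each, settling the number with a small blot against fed cells first, since bait stability during withdrawal is uncertain.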